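Many processes repay extra effort only up to a point, then give less of what was wanted. Porous polymer beads are made by dispersing an oily solution in water. A little more oil enlarges their pores, but more again shrinks them, possibly because slowly hardening droplets lose their pore-forming ingredient.

Bacterial extracts for making protein behave similarly. Ultrasound must be strong enough to break the cells, yet double the best energy leaves a less active extract, perhaps by releasing interfering debris. The chemistry differs, but in both cases overshooting resembles not trying hard enough.

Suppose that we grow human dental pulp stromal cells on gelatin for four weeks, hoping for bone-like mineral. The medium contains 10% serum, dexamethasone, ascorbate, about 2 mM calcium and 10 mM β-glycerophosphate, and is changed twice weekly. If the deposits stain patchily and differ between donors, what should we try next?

One ingredient is already supplied generously, with no smaller dose for comparison. Beyond an optimum, extra drive tends to favour competing processes, so raising it can deepen the disappointment. Here phosphate corresponds to the oil or the ultrasound, and the competitor is nonspecific precipitation. Doubling the supplement might darken the stain while worsening the mineral.

Marrow stromal cultures have a further complication. Phosphate release from β-glycerophosphate varies with donor, culture age and feeding, and free phosphate shifts bone-cell markers. Merely lowering the dose leaves some of that variation.

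Pulp cells may differ, and even marrow results are mixed between laboratories, so test this. Replace β-glycerophosphate with 3 mM sodium phosphate at pH 7.4, and try doses on either side. Wash the layers in Tris-buffered saline, extract in 1 M hydrochloric acid, and measure calcium and phosphate colorimetrically. Favour a dose that gives mineral with a molar calcium-to-phosphate ratio near bone's 1.63.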